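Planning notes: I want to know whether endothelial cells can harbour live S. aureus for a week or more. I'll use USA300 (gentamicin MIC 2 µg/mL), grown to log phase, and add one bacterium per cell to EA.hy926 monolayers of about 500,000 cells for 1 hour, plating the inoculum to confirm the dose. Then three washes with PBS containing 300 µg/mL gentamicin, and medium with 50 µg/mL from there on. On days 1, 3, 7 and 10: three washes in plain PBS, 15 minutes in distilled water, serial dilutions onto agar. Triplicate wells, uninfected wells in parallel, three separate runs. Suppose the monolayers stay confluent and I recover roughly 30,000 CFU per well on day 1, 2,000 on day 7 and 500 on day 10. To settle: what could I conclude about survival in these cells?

My first question is whether these colonies could come from outside the cells. The medium holds gentamicin at 25 times the MIC, so bacteria that are released should mostly die quickly. A few might shelter in debris, but extracellular survivors would have to supply most of 2,000 CFU after a week of exposure and three washes. With an intact monolayer and a low inoculum, that seems unlikely. Plating the medium after removing the drug, along with the last wash, would check it.

I also have to consider that gentamicin slowly enters cells by pinocytosis. Over ten days it could kill some intracellular bacteria or favour small-colony variants, which I could miss unless I incubate plates for 48 to 72 hours. That might contribute substantially to the 60-fold decline, but it cannot create live colonies. Incomplete lysis in water would likewise make me undercount. Neither threatens a positive answer.

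So I could conclude that EA.hy926 cells harbour viable S. aureus for at least ten days under these conditions, with about 7% of the day 1 count recoverable on day 7 and about 2% on day 10. The final count corresponds to at most roughly one infected cell per thousand, so confluence tells me little about how infected cells fare. I would describe this as a small, declining intracellular population under continuous gentamicin, without attributing the decline solely to host killing or claiming that the survivors are dormant, since net counts cannot distinguish dormancy from growth offset by death.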